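An enzymologist would expect every glutathione transferase to work best with glutathione. On one fluorescent ester, however, some fungal versions work slowly without it and become undetectable with it, probably because the two molecules compete for overlapping sites. A screen that always includes glutathione throws these enzymes away.

A standard calcium buffer similarly exaggerates the weakness of chemically oxidised mannan, a yeast polysaccharide, in binding a human lectin. Raising calcium helps only the oxidised form, possibly by shielding its charges. Each assay treats its candidates identically while meeting their needs unequally.

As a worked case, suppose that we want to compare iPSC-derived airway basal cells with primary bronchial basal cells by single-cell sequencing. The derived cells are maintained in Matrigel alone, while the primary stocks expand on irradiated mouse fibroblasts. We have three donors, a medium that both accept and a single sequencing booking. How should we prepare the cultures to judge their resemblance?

The populations arrive with different histories, and standardising on either history may move the other population away from its normal state. Feeders resemble the glutathione, an accepted helper that need not help everyone. If they disturb the derived cells, we will attribute the damage to faulty differentiation.

There is a close precedent in the lung. MRC5 fibroblasts support primary alveolar type 2 cells, yet within a week they reduce SFTPC in iPSC-derived ones and make some KRT17-positive. Basal cells may respond differently, and they normally express KRT17, so they need their own test.

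Grow the derived cells for a week with and without feeders, measuring TP63, KRT5 and NKX2-1. Unless coculture preserves these, benchmark them feeder-free and leave the primary cells on fibroblasts. Time each population's growth, then count backwards from capture so that confluence matches. For alveolar cells, that means plating primary cocultures about 21 days ahead and feeder-free derived cells about seven.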